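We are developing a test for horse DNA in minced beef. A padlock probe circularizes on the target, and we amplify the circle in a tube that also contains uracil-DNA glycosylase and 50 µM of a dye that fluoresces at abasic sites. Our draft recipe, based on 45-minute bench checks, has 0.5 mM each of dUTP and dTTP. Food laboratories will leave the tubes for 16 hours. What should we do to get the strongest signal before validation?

Reselect the dUTP share using a 16-hour incubation, and expect to land near 1%. Your present 50% suits a 45-minute check, but could be 25-fold too high or more for your customers. Abundant uracil holds its lead for only about 100 minutes. Given long enough, mixes with less than roughly 2% outshine it.

Split one ligated horse DNA sample among reactions containing 0, 5, 10, 20, 100, 500 and 1,000 µM dUTP, adding dTTP to bring each pair to 1 mM. Collect fluorescence all night and deduct the reading without dUTP. See whether the uracil-rich traces flatten while the others keep gaining, but decide on the final values. Should 5 µM come first, go lower. Confirm the winner and adjacent levels in replicate.

Dye supply is another reason to look low. If the whole pool is consumed, your draft could create 500 µM of sites for only 50 µM dye.

The reversal is not established across probes and dyes, so verify the benefit with yours and titrate afresh for any new probe.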